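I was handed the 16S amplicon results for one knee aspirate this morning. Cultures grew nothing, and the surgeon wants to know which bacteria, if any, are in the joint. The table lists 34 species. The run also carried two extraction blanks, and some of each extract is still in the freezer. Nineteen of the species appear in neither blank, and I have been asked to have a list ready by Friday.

Reporting those nineteen is tempting, but minor reagent contaminants sit at about one copy per PCR or fewer. Chance could put them in the aspirate and leave them out of both blanks. I need a benchmark inside the aspirate itself.

First I'll split a blank extract into five PCRs and see whether they share a dominant contaminant. Splitting after amplification would only give me false agreement.

If they do, I'll drop clusters under 50 reads and list each blank's five leading contaminants. Whichever of these is most abundant in the aspirate sets C, its share of the aspirate's reads. I'll accept species above C and omit those below 0.2 × C, however plausible in a knee. Those between are only likely, and only if missing from every blank. The 0.2 comes from one laboratory, so I'll check where sporadic species start multiplying in my replicates.

Without a consistent benchmark, I'll measure load by qPCR. If it is low, I'll amplify the aspirate in replicate and keep only recurring species that the controls cannot explain.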